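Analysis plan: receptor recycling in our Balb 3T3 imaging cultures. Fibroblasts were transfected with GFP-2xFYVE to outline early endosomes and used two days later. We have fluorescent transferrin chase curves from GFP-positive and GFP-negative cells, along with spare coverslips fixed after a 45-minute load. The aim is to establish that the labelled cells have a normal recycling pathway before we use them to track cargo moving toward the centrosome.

The customary check, matching release curves in dim cells, can pass cells whose pericentriolar recycling compartment has vanished. Like a Vps34 inhibitor, 2xFYVE deprives endosomes of usable PI3P and can scatter Rab11a, even at lower expression. Transferrin still exits on time, apparently straight from early endosomes.

We will therefore stain the spare coverslips for Rab11a and γ-tubulin and collect confocal stacks. We will plot the juxtanuclear share of Rab11a, and transferrin's overlap with Rab11a, against GFP intensity. Unless some expression level matches untransfected neighbours, tracking will move to probe-free cells.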